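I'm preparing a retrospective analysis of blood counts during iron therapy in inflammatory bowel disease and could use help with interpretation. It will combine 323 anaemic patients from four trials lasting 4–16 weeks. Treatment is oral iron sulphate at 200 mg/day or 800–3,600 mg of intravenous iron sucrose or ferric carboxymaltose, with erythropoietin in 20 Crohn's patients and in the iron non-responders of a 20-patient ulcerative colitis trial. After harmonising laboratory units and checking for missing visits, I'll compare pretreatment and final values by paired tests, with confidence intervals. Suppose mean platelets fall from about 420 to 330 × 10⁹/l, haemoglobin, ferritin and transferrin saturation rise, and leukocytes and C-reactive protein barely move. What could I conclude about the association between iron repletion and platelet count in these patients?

We have a fall of 90 × 10⁹/l, about a fifth, alongside clear evidence that iron status improved. Let's see what else could produce that much.

First we have erythropoietin, which can affect platelets. At most 40 of the 323 patients received it, or about 12%. For them to generate the whole mean change, each would need a fall of over 700 × 10⁹/l, well above the average starting count. Even an extra shift of 100 in each would move our pooled mean by only about 12. Erythropoietin also tends, if anything, to raise platelets initially. It can't plausibly explain the result, and rerunning the analysis without those patients will show how little it contributes.

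Next, platelets fall when bowel inflammation settles. But for that to account for a drop of a fifth, we would expect C-reactive protein and probably leukocytes to fall too, and both barely move. They are imperfect markers of mucosal disease, especially in ulcerative colitis, so we can allow a small contribution, but a dominant one is unlikely. Stable leukocytes also argue against general dilution or marrow suppression.

Then we have regression to the mean. Patients were selected for anaemia, not high platelets, so it acts only indirectly, for instance through enrolment after a bleed. It might trim the effect, but is unlikely to supply most of it.

So we can conclude that iron repletion in these anaemic patients is associated with a substantial fall in platelet count, without a matching change in measured systemic inflammation. That fits the recognised thrombocytosis of iron deficiency and supports iron deficiency as a contributor to high counts in inflammatory bowel disease. We should report the paired change with its confidence interval, overall and by trial. Without an untreated comparison, we can't assign exactly how much of the fall iron caused, and counts alone don't show reduced thrombotic risk.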